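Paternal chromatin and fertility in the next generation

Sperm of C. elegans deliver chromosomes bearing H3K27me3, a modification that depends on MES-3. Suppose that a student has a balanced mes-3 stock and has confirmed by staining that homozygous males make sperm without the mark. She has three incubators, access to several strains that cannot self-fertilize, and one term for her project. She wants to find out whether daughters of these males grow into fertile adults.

Her most consequential choice is the mother. It is tempting to regard feminization as a mere way to prevent selfing and to use fog-2 females at 20 °C. Yet the sterility is reported to require mothers that are both heterozygous for mes-3 and homozygous for temperature-sensitive fem-2. The feminizing mutation helps sensitize the assay, and replacing it may remove the effect.

Both parents should come from a mes-3(bn35)/hT2-GFP; fem-2(b245ts) stock kept at 15 °C. One generation before the cross, move L4 hermaphrodites to 24 °C. Select their GFP-positive, feminized daughters as mothers, and verify that they produce no self-progeny. Meanwhile, raise males at 15 °C. GFP-negative sons of heterozygous mothers already make unmarked sperm, so no further homozygous generation is needed. Their GFP-positive brothers supply marked control sperm.

Carry out the matings and rear all offspring at 15 °C. Score adult hermaphrodites for sterility in at least three independent experiments, comparing the two kinds of father separately for homozygous and heterozygous offspring.

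With unmarked sperm, expect roughly nine in ten homozygotes and seven in ten heterozygotes to be sterile, while controls should be largely fertile. A working zygotic copy thus offers only modest protection. If a different cross yields fertile offspring, maternal background and temperature deserve attention before zygotic rescue does, and the cross above should be run beside it as a positive control.

Only after this control works should the student vary the feminizing mutation or the rearing temperature, one at a time and with the mothers' temperature history fixed. Such checks are worthwhile because the background requirement was reported without comparative data and has no known mechanism. Likewise, 15 °C is known to work but has not been proved necessary. Her conclusions should name the maternal genotype and temperatures, and should not be extended to wild-type animals or other marks.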